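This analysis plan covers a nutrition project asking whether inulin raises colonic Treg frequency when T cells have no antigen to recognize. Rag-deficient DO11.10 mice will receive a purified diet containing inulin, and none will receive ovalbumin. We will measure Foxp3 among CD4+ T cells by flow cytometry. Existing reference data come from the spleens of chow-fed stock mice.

Withholding ovalbumin does not guarantee a Treg-free gut in this strain. Intestinal Foxp3+ percentages can surpass wild type despite essentially no thymic and few splenic Tregs, probably through cross-reactive antigens. We therefore cannot claim antigen independence.

Because diet shifts this background, the inulin effect will be supplemented colon minus colon on the identical unsupplemented diet, in counts and percentages. Origin will be assessed by sampling thymus, as Helios, Neuropilin-1 and DNA demethylation can misleadingly look thymic. Experience varies across facilities, so untreated chow-fed colons will test the pattern locally.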